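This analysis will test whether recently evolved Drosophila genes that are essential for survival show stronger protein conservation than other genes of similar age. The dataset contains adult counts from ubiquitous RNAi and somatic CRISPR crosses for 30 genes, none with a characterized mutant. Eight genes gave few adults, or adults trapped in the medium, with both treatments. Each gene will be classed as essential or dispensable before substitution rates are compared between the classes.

All eight candidates rest on generic sickness, which two reagents can produce through unrelated artifacts. Accepting their agreement could fill the essential class with dispensable genes. They will therefore remain "unconfirmed" until two independent, sequenced germline nulls have been scored as trans-heterozygotes at the original temperature, with vials inverted before eclosion. Only genes whose nulls show impaired survival will be classed as essential. Where nulls are normal, each reagent will be retested in null and wild-type backgrounds, with protection supporting compensation and persistent harm indicating an artifact. Rates will be compared afterward.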